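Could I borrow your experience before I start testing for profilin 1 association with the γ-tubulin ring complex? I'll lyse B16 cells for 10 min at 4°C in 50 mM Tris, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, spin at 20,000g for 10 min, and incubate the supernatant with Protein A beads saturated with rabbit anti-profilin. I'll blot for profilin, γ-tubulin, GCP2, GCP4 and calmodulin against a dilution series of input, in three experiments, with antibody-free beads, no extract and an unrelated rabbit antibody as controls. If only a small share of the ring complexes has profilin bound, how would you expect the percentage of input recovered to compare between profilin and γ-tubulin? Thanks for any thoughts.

The two percentages measure different things. Profilin is captured directly, whereas γ-tubulin comes down only if its complex carries profilin and keeps it through the washes. If the antibody captures free and bound profilin equally well, γ-tubulin recovery is roughly profilin recovery multiplied by the fraction of γ-tubulin associated with it. As an illustration, 20% profilin recovery and 5% occupancy would give about 1% of input γ-tubulin. Abundant free profilin may saturate the beads, but that lowers both recoveries together.

The antibody could capture the ring complex independently of profilin, which an unrelated rabbit antibody would not reveal. To erase the expected gap, however, that cross-reaction would have to be about as efficient as capture of the intended antigen, and nothing here suggests this. A weak cross-reaction matters more for interpreting a faint band, so profilin 1 knockout lysate or a second antibody would be useful confirmation.

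Your deoxycholate and SDS could also strip off some profilin or loosen the complex. That would widen the gap, so I would not treat the recovery ratio as occupancy in the cell, or a negative result as proof of no association. Finally, rabbit heavy chain runs close to γ-tubulin and could inflate its band, but your no-extract control exposes that, and GCP2 and GCP4 run well clear of it.

I would expect a much higher percentage of input for profilin than for γ-tubulin, plausibly tenfold or more if only a few percent of complexes carry it. GCP2 and GCP4 should be recovered at similarly low levels, with calmodulin and the control precipitates near background. Extend your input dilutions to around 0.1% or below so that the faint bands fall within the series. Weak but specific recovery of all three ring complex proteins is just what a small associated pool should give.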